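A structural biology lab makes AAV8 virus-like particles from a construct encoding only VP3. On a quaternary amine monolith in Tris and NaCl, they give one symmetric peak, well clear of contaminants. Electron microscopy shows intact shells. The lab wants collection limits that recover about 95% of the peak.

Most people would simply pool around the apex, and here that is correct. AAV8 can need 10 mM MgCl₂ to resolve a hidden population when some capsids expose the negatively charged VP1-unique region. These shells contain no VP1, so that population cannot form.

Ordinary band spreading produces an approximately Gaussian peak. Its width at half height, w, equals 2.355σ, and about 95% of its area lies within 2σ of the center. Therefore, collect from 0.85w before the apex to 0.85w after it, using the existing buffers.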